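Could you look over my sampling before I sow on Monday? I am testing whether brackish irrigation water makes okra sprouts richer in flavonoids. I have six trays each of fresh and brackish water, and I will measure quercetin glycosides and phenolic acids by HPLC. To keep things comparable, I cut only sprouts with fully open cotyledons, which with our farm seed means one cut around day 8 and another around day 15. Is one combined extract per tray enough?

Make two extracts per tray, one from each cut, and record both dry masses. Although the cuts look alike, their phenolics may differ by more than your water changes them, and a compound may respond in only one. Salt can also push sprouts into the second cut, altering a combined extract even if neither group's chemistry changes. Model each compound with water, cut and their interaction, plus a random tray effect. Report the water effect within each cut, alongside that cut's share of the mass. This advice rests on limited melon work, so let your two cuts show whether it holds for okra.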